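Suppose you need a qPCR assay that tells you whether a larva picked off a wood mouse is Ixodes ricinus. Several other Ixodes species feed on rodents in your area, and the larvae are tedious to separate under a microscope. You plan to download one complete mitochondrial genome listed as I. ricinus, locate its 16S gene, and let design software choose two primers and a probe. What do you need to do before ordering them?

You need to establish that your target stretch represents I. ricinus. A complete genome looks authoritative, but consider JN248424.2. It carries the name I. ricinus, yet its 16S barcode region, about 400 bases, is a perfect match to I. acuminatus. In a tree, that region joins I. acuminatus, away from the other I. ricinus. Design against it and you risk an efficient assay for the wrong tick. Running your oligos through BLAST could even reassure you, since they would match that very record at 100%, which passes any cutoff you choose.

So begin by listing the ticks that could be on those mice. Search GenBank for 16S from each, under its synonyms too. A species with no sequence cannot appear as a competing hit. Where one is lacking, you can sequence two to five specimens identified by morphology.

Now comes the step that matters most. Cut out the exact region you intend to amplify, and align it with its top hit and several independently identified records of every species on your list. Build a bootstrapped maximum-likelihood tree. Your candidate must fall among the other I. ricinus, with the alternatives present. If the short qPCR target gives little resolution, examine the surrounding barcode as well, and compare the primer and probe sites directly across species. Do this whichever genome you download, as one misleading region in one record neither condemns nor clears the rest.

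If your candidate falls elsewhere, a sensible opening move is to shelve it until it is verified. See whether that has helped by testing the revised reference set on known ticks you kept out of it. Retain any doubtful specimens, with provisional names, until morphology and another marker such as COI agree.

For our larvae, then, we design from the alignment of checked references, and order only oligos that fit I. ricinus and discriminate against its neighbours.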